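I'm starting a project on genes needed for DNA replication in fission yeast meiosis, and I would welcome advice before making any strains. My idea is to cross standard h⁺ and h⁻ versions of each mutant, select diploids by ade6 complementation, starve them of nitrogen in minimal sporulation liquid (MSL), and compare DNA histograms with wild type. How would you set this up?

Since you have no strains yet, put your mutations into P and M parents carrying the nonswitching H1Δ17 mutation, with a different antibiotic marker linked to each mat1 allele. Mate on malt extract, streak onto yeast extract with both antibiotics the next day, and pick double-resistant colonies.

Even wild-type ade6 diploids can yield cells that mate or fail to express both mating types, most likely through mat1 instability. In a histogram, those might pass for replicated or blocked cells. Otherwise wild-type H1Δ17 diploids activate both mating types more uniformly, don't mate, and sporulate within 24 hours, although synchrony isn't assured. Don't drop the double selection, which may be part of why they work.

Seed fresh cells at OD600 0.025 in 20 ml of MSL with nitrogen and no amino acids. Grow overnight to 0.3–0.5, wash three times without nitrogen, and resuspend in 25 ml of nitrogen-free MSL at 0.5. Analyse all nonclumped cells, locate 2C with starved mei3Δ and 4C with starved mei4Δ diploids, and check meiosis under the microscope. Start by building the two parents.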